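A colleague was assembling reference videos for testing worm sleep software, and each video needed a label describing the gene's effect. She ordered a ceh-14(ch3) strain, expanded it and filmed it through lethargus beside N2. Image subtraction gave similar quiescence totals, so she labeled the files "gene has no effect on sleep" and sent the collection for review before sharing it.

Genotype fln-2 and outcross the strain before attaching that label. A ceh-14(ch3) stock is known to carry fln-2(ot611), as does the stock-center ceh-17(np1) strain. In ceh-17, that allele or another background variant makes totals look normal, and reduced quiescence emerges after outcrossing. Masking is established only for that stock, so ceh-14 needs its own test.

Sequence the site in the mutant, N2 and the males used for mating. Cross to verified wild type, recover ch3 homozygotes lacking ot611, and film them with the original strain and N2. A deficit confined to the new line would indicate a background modifier.

Also plot each sleep bout against the motion bout before it, and test whether the slope depends on genotype, grouping bouts by animal. Longer activity normally brings longer sleep. In ceh-17 this link is impaired even before outcrossing, so ordinary totals cannot certify a video as normal.

Until then, the label should name the exact strain and say only that its total quiescence resembled that of N2.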